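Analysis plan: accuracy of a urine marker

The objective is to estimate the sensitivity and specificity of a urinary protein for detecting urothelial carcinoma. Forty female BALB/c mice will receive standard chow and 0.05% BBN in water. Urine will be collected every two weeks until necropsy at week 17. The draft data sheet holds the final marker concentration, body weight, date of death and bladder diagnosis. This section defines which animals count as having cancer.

These are chow-fed BALB/c females, in which BBN mainly causes renal pelvic or ureteral carcinoma, the likeliest cause of early death. Expect it in over four fifths, and bladder cancer in roughly one fifth or fewer. Bladder diagnoses alone would turn correct detections into false positives.

We will therefore keep the diet fixed and section both renal pelves, both entire ureters and the bladder, including from early deaths. Carcinoma at any site defines a case. Unexamined animals will be analyzed first as negative, then as positive. Because evidence is limited, a pilot will confirm tumor location.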